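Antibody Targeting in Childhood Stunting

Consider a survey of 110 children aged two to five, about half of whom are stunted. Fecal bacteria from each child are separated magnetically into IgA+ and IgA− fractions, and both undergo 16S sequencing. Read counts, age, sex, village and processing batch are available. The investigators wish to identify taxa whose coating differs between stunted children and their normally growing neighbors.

The customary analysis rarefies all libraries equally and compares IgA indices between groups, which assumes that subsampling erases the original depths. However, the disparity between a child's two libraries can persist in the index, creating or concealing an association with growth.

The disparity should therefore be recorded from unrarefied counts as rel_depth = log2(IgA+ reads / IgA− reads). Its typical influence is not established and must be assessed in each dataset.

After rarefaction and removal of sparse taxa, the index is −(log pos − log neg)/(log pos + log neg), with pos and neg denoting pseudocount-adjusted relative abundances. PERMANOVA on Euclidean distances tests rel_depth and batch first and stunting last, with permutations confined to batches. Individual taxa are modeled as follows:

index ~ stunting + rel_depth + batch + village + age + sex

Discoveries require false discovery control and bootstrap confirmation. Unadjusted estimates should accompany them, because imbalance may partly reflect real coating. Adjustment also requires the groups to overlap in rel_depth, and without that overlap the comparison remains confounded.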